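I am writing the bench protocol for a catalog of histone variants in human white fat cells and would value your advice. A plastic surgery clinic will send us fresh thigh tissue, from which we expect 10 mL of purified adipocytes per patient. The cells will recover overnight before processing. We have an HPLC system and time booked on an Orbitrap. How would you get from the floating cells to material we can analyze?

Extract the intact cells with acid, and leave purification until afterwards. Preparing nuclei first seems cleaner, but with adipocytes it can forfeit half to two-thirds of your yield, making scarce variants harder to see.

1. Withdraw the medium, add 0.33 M H₂SO₄ and promptly apply five Dounce strokes. Begin with a volume equal to the cells.
2. Float the oil at 250 × g for 10 minutes and aspirate it.
3. Combine the remaining liquid and pellet in another tube, as both can carry histones. Rotate slowly for 2 hours at 4°C.
4. Ultracentrifuge at 100,000 × g for 60 minutes at 4°C, and recover protein from the supernatant with 25% trichloroacetic acid.
5. Fractionate by HPLC for thorough variant coverage. Budget for roughly 100 µg of input, a third or more of it nonhistone.

Experience with this approach is limited, and the acid volume needs tuning. On split samples, immunoblot extracts against whole cells at matched cell equivalents, aiming to recover virtually all H3 and at least 70% of H2B.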